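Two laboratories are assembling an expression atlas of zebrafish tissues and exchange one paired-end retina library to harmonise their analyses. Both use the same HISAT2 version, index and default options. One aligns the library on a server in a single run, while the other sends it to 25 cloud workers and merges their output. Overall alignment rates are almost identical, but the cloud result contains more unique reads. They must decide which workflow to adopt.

Choosing the workflow with more unique reads assumes that both searched the same possibilities. However, "unique" means only that the aligner found no competing placement. HISAT2 accumulates splice junctions as it reads, and their main effect is probably to uncover such competitors. A worker that sees one twenty-fifth of the library misses some of them.

The laboratories should express the differences in unique reads and secondary alignments as 100 × (merged − unsplit) / unsplit. They should also check whether the number of unique reads gained roughly equals the number of multimapped reads lost, which points to relabelling. Matching unique reads by name and mate will show how many changed position, and mismatch rates will show whether the fit worsened.

A unique gain of a percent or two, with about a tenth fewer secondary alignments, would be unsurprising. These magnitudes are not established for zebrafish, so the exchanged library is the better guide. The atlas should adopt one layout for every tissue, favouring a small number of processes with many threads each.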